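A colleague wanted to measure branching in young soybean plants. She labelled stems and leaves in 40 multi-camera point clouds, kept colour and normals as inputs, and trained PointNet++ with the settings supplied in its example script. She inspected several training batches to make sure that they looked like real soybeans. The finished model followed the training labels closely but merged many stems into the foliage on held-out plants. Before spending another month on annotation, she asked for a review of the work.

A few dozen clouds are few enough for a network to memorise, and their colours and normals remain informative even when the points are moved a long way. Realistic-looking batches are therefore the wrong goal when setting coordinate jitter. Noise near sensor precision may leave performance unchanged, while noise of 4-11% of height, enough to dissolve the leaflets, can bring something like 15 points of stem F1. It probably works by making position unreliable, although this has not been established.

Before labelling more, she should rescale the plants to unit height and fix their normals from the clean geometry. Every training load should then add a new, independent Gaussian offset to each coordinate, without altering colour, normals or labels. Any clipping in the script must go, and evaluation clouds must stay clean.

She should run several seeds at standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, extending the series if validation stem F1 has not levelled off. That score should decide, since averaging over classes mutes the response. She should take a value inside the plateau, disregard differences of 0.02-0.03, see that held-out loss has stopped rising, and verify on plants that played no part in tuning.

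Per-batch subsampling and rotation around the upright axis also deserve runs, ahead of translation, tilt or scale changes. If she labels individual leaves, she can swing each by up to 135° around the vertical at its base, or trade about half between plants of the same cultivar, preserving stem order, attachment point and direction. Methods that resample need a resampling-only control.

The evidence is too limited to promise this gain in soybean, especially alongside other augmentations, early stopping or extra data. The low settings remain necessary because heavy noise might hurt with coordinate-only inputs or normals recalculated after jittering.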